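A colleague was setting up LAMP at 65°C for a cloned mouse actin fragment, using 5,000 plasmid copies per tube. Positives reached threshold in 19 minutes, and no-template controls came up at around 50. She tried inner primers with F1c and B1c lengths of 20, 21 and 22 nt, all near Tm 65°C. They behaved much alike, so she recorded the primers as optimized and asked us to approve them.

The search was too narrow to justify approval. Faster or cleaner assays often have stems of only 12-17 nt, despite Tm values far below the reaction temperature. She should shorten F1c and B1c together at their 5′ ends to roughly 17, 15-16, 14 and 12 nt (Tm 57, 52, 47 and 40°C), leaving everything else alone. After 90-minute runs with replicate positives and blanks, she should adopt the fastest pair among those with the cleanest worst blank. The optimum varies and the supporting evidence is narrow, so every pair needs testing.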